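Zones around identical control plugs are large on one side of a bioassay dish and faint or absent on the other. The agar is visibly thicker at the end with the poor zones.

The dish was most likely poured on a slope. Deeper agar dilutes the compound diffusing from each plug, so zones shrink or vanish at the thick end.

1. Level the pouring surface in both directions with a spirit level, and check that the dish isn't warped.
2. Mix the indicator thoroughly into agar at 45 to 48 °C and pour a measured volume to 3 to 4 mm deep, about 150 to 200 mL for a 22 cm square.
3. Let it set without moving it, then test control plugs in the corners and centre. Zones should agree within about 2 mm.

If a gradient persists at even depth, check for uneven seeding or incubator temperature. Repeat any samples from the original dish, especially negatives at the thick end.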